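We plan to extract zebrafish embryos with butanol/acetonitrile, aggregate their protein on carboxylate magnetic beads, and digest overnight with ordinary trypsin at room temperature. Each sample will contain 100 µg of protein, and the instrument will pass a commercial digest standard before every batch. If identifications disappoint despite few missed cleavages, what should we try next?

**Best answer:** Most people would blame the spectrometer, but your standard covers that.

Look instead at the mild treatment of a compact material, which can leave its contents unreached and underreported. Gently isolated leaf hairs stay pale in a short pectin stain, probably because undamaged cells admit dye slowly. Your aggregates might similarly exclude trypsin, making the embryos seem to contain fewer proteins.

Extra time helps those hairs, but overnight is already long. For cultured-cell protein on bare silica, a hot, rapid protocol identifies about 25–30% more proteins, even though the overnight digest has fewer missed cleavages. Your beads and tissue differ, so test it. Digest four replicates with heat-stable trypsin at 1:25, in its rapid buffer, shaking for an hour at 60 °C. Run four overnight replicates alongside, and switch if identifications and sequence coverage rise.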